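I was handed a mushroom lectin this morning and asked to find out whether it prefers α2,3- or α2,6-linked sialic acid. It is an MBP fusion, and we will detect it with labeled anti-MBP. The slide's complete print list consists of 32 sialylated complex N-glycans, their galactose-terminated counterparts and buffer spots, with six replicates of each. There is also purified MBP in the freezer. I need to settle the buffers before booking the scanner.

Could the tag bind anything here? MBP gives false hits when a slide carries maltodextrins or related α-glucans. In that case I would add maltotriose, since the weaker competitor maltose can leave some of those spots lit. This print list contains only complex N-glycans ending in sialic acid or galactose, so the tag has no ligand on the slide. I will use our normal binding and wash buffers without added sugar, run equimolar MBP as the routine background control, and compare the two linkages on matched backbones at several lectin concentrations.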